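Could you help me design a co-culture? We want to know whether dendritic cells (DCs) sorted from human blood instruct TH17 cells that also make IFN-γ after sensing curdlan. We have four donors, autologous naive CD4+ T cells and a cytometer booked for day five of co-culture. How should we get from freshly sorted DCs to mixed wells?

You will be handing T cells to a partner that is still changing. When an instructing cell releases its signals in sequence, responders that arrive early can commit before the later ones appear.

In monocyte-derived DCs, dectin-1 takes many hours to yield active TGF-β, which restrains IFN-γ. That is probably why brief priming gives mostly co-producers, while long priming gives few. Blood DCs may differ, but I suspect that mixing on the day of the sort would exaggerate co-production, and you would blame curdlan.

Since priming time could reverse your answer, compare 3 h with 48 h in each donor, alongside unstimulated DCs. Follow active TGF-β with reporter cells to learn how long your subset needs. Also give some short-primed co-cultures 20 ng/ml active TGF-β1, which should reduce co-production if its absence is responsible.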